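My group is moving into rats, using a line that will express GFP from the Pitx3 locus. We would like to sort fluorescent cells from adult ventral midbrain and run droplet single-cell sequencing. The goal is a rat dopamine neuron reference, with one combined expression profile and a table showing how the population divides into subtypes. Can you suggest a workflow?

Reserve some age-matched brains for sections, and let those supply your table.

The reason comes from adult heterozygous Pitx3-eGFP mice. After papain digestion and sorting, upwards of half the sequenced cells can be low in the dopamine transporter Slc6a3, compared with an estimate of one in ten in tissue. Something like half of that sorted group has no detectable dopamine markers. Selective loss of transporter-rich neurons is a likely cause of the gap, although missed cells in tissue may add to it. Check for the same pattern in your rats, without borrowing the mouse numbers.

Sort broadly on GFP and label the clusters using Th, Slc6a3, Nxph4 and Gad2, confirming that these markers separate rat populations. Build the combined profile from Th-expressing clusters, keeping those with little Slc6a3. This deals with identity but leaves any distortion in numbers.

Next, map the subtype markers in tissue, for example by in situ sequencing of 10 μm sections at four coronal midbrain levels. Publish those counts as your subtype table, with the numbers of discarded and unclassified cells beside them.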